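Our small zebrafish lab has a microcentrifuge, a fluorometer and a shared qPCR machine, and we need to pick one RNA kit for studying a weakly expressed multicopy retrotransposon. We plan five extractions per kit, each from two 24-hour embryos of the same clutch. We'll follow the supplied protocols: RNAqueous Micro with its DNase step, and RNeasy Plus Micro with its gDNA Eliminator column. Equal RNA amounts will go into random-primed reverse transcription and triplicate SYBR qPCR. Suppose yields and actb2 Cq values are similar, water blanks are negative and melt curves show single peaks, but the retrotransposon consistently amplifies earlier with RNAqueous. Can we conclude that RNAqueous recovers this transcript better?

An earlier Cq tells me that more amplifiable template reached the well, so I need to work out what that template could be. The embryos contain the transcript, but every nucleus also carries many genomic copies of the element. With tens of thousands of cells per embryo, that is a large pool of DNA targets beside a weakly expressed RNA.

Both kits release this DNA at lysis, then remove it differently. One digests it, while the other captures it on a column. Neither is complete, and I have no reason to expect equal residues. Partial digestion can leave fragments long enough for a short amplicon, and a column can let some DNA through. Whatever remains passes through reverse transcription into the qPCR, where retrotransposon primers will generally amplify it just as they do cDNA.

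Would the controls reveal that? Similar yields would not, because a negligible mass of DNA could supply many copies of a repeat. The actb2 result argues against unequal input or general inhibition, but its abundant message would swamp any signal from its own gene. Water blanks exclude contaminated reagents and never contact the embryo DNA. A single melt peak argues against primer dimers, yet genomic and cDNA products can be identical. Consistency across five extractions from one clutch makes chance and genetic background unlikely explanations, but a systematic difference in DNA removal would be just as consistent.

A real recovery difference remains possible, for example if the kits release nuclear RNA differently. To distinguish it, I would run matched no-RT reactions from all ten extracts with the retrotransposon primers and the same RNA input. If these come up at least five cycles later than the RT reactions, DNA contributes about 3% or less, and the advantage is credible. If they come up close, I would treat both sets with additional DNase and repeat the comparison.

As it stands, I cannot conclude that RNAqueous recovers the transcript better. There is a serious risk that it simply leaves more genomic DNA, so I would choose only after seeing the no-RT results.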